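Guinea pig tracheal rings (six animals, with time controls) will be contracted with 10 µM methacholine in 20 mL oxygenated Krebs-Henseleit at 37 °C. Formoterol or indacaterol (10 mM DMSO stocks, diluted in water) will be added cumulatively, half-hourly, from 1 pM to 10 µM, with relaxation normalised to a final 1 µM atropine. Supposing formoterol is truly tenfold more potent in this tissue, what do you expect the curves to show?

Besides the agonist, your treated rings receive DMSO that an untreated time control would not, so it is worth working out how much. Reaching 10 µM from a 10 mM stock gives about 0.1% DMSO, or 0.11% if the earlier tenfold doses are added on top. Because you dilute in water, the solvent falls with the drug, to about 0.001% at 100 nM. Appreciable effects on tone generally need several tenths of a percent or more, so the concentrations defining your EC50s carry far too little. The two drugs reach their midpoints at different solvent levels, meaning the error does not strictly cancel, but both levels are negligible.

They also reach their midpoints at different times, so fading tone could favour the weaker drug. With tenfold steps, however, the gap is just one half-hour interval. Methacholine tone should change little in that time, and your time controls measure the drift. Both drugs also act quickly enough for most of each response to develop between additions.

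The remaining difference is efficacy. Atropine provides a common reference, but the drugs need not reach it against this fairly strong contraction, and indacaterol may plateau below formoterol. That would distort the ratio if you read potency at 50% of the atropine response, but fitting each drug's own maximum deals with it.

I expect two sigmoid relaxation curves, with formoterol's about one log unit to the left of indacaterol's and its EC50 roughly tenfold lower. Both should show little beyond time-control drift at the lowest picomolar doses, and their plateaus may differ and fall short of the atropine level. Your design should recover the true potency difference without meaningful distortion from DMSO.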